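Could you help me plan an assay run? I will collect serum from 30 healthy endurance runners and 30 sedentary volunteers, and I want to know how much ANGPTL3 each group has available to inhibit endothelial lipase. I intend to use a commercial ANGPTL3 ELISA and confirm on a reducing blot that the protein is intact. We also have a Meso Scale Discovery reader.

A quick ELISA result could greatly overstate the inhibitory pool, and your blot would not warn you. Healthy serum's commonest form is full-length monomer, which looks just like trimer once denatured. Inhibition in vitro takes trimers, so that monomer probably contributes nothing.

Draw everyone in the same feeding state. On streptavidin plates, use biotinylated 1G12 to capture and ruthenium-labelled 1G12 to detect, with verified trimer as the standard. A captured monomer has no second site for that antibody and gives little signal. Quantify ANGPTL3/8 in its own assay, as it is a comparably good inhibitor.

If you substitute another clone, size-fractionate serum spiked separately with wild-type trimer and L124A monomer. Require both to raise the total reading in distinct peaks, and only wild type to clearly raise the same-antibody reading.

Run your ELISA alongside on unspiked sera from both groups, sharing the trimer standard. Keep it if the values match. If it runs well above, base your comparison on trimers and ANGPTL3/8.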